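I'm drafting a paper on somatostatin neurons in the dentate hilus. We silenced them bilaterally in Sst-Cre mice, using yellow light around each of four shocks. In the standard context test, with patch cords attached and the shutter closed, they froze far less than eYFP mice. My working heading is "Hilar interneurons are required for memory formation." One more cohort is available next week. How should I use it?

That heading could declare a memory absent when it is merely hard to retrieve. Silencing probably changes which granule cells are recruited, and fear may reappear once you silence the same interneurons again.

Train the cohort as before, including some opsin mice shocked with the shutter closed. The next day, give every mouse shock-free sessions in a novel context and the conditioning context, with half starting in each. Both matter because somatostatin silencing can trigger freezing in a new environment, while other interventions may restore it only where learning happened.

Keep the shutter closed for two minutes, open for three and closed for two, with fibers and light settings unchanged. Run your standard test last. For each session, take percent freezing during illumination minus the first closed period, and compare against eYFP mice.

If freezing climbs and subsides in either context, and only in opsin mice trained with light, change the heading to poor natural recall. If nothing returns despite confirmed silencing and learning in controls, you can suggest impaired formation or consolidation. Other groups' findings are mixed, so let this cohort show whether the effect holds for you.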